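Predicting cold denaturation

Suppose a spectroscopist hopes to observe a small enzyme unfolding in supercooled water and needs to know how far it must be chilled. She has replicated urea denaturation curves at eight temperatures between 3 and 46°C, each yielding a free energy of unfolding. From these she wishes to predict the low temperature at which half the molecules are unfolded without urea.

Free energies from denaturant curves are only as valid as the two-state assumption, which can hold at room temperature yet fail in the cold. Apparent ΔG may then form a plateau. Fitting through it underestimates ΔCp, broadens the stability curve and places cold denaturation at too low a temperature.

The points nearest the desired answer must therefore be tested before they are trusted. Set aside the coldest two or three temperatures and fit the remainder to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], where T is absolute temperature, Ts locates the maximum and ΔHs is the enthalpy there. Reinstate points that agree with the extrapolation within replicate and prediction error. Omit and report a systematically deviating range, confirming that further trimming leaves ΔCp steady. Finally, solve numerically for ΔG = 0 below Ts.

If a plateau appears, this root is only a two-state prediction, which the real enzyme may not obey. The well-established case is wild-type E. coli RNase H below 15°C. Other proteins may deviate elsewhere, in the opposite direction, or not at all.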